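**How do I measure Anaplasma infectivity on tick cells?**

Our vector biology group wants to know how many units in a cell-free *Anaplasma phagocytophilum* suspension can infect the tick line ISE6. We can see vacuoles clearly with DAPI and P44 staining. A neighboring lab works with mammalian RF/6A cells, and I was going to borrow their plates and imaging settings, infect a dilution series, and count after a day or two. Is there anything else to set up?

Find out when your cells first release bacteria, then add chloramphenicol about two hours before that point in every titration.

Simply waiting a day or two risks counting after primary vacuoles have emptied and secondary ones have formed. In RF/6A cells, release starts near 18 h, and an untreated 26 h count runs roughly fourfold low. Adding the drug at 16 h stops the bacterial protein synthesis needed for exit and allows a single-round count at 24 to 26 h. Those figures come from one strain in that host. Do not assume they hold in ISE6, or use them to rescale counts.

1. Infect a pilot culture and wash it well. Collect supernatant hourly, transfer each sample immediately to fresh cells, and stain those later. The onset of transferable infection marks release.
2. For the assay itself, put duplicate twofold dilutions on confluent cells as soon as the inoculum is ready. Centrifuge for 3 min at 1,000 × g and allow 1 h for infection.
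3. Give two warm buffer washes, then incubate without antibiotics under your normal tick cell conditions.
4. **Two hours ahead of release, add chloramphenicol to 105 µM (34 µg/ml) and maintain it until you fix.** Confirm that vacuoles are already large enough to count.
5. Fix with ice-cold methanol for 10 min. RF/6A cells are fixed eight to ten hours after dosing, but check that the block lasts that long in yours.
6. Score vacuoles carrying both stains in four 40× fields per dilution, keeping below 50 per field.
7. Calculate units/ml as mean count × (well area ÷ field area) × fold dilution ÷ ml inoculated.

Look for counts that track the dilutions. Stain paraformaldehyde-fixed companion wells for APH_0032 too. In RF/6A cells, where vimentin outlines the vacuoles, successful arrest leaves them full, perinuclear and negative for this late marker. Empty, positive surface vacuoles or clustered single-bacterium vacuoles suggest that dosing was late or ineffective.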